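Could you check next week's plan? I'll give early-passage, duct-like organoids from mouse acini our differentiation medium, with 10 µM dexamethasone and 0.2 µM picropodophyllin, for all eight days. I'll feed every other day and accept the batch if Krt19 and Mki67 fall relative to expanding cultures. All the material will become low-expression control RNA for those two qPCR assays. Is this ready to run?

Accepting a batch on markers that change partway through differentiation always makes me ask what they are meant to prove. They overstate success when they substitute for a later function. With your schedule, that would happen if you wanted mature acinar cells: both drugs help during days 0–4, but afterwards dampen the rise in Amylase and Cpa1 while your two markers fall anyway.

Your product, though, is RNA low in Krt19 and Mki67, and you are measuring exactly that. Enzyme induction may well be blunted, but this can't make the RNA any less suitable as a control for those assays.

So yes, run it as written. Keep both drugs in the feeds on days 0, 2, 4 and 6, harvest on day 8, make your planned comparison with expanding cultures, and aliquot the RNA.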